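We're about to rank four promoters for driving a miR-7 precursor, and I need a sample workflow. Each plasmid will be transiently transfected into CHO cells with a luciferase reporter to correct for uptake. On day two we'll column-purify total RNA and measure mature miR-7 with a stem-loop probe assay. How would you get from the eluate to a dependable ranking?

Unequal transfection is what people usually ask about, and your reporter covers it.

However, every construct brings in the target sequence whether it works or not. When an assay responds to instructions as well as output, even a failure earns a score. A control that omits a stage will overlook this if both responses require that stage.

Plasmid in your eluate could therefore flatter weak promoters and compress the differences, and uneven carryover might reorder them.

The specific trouble is that stem-loop assays can detect precursor-encoding DNA in spite of the probe. No-RT wells can stay clean because most of this signal needs reverse transcription, probably through the enzyme copying DNA.

Put every eluate through DNase I: 4 units for 5 µg of RNA, one hour at 37°C, then 10 minutes at 75°C. Remeasure and reverse transcribe 10 ng. For each construct, include a mock-treated aliquot to see how much signal digestion removes, and rank the promoters on the treated RNA.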